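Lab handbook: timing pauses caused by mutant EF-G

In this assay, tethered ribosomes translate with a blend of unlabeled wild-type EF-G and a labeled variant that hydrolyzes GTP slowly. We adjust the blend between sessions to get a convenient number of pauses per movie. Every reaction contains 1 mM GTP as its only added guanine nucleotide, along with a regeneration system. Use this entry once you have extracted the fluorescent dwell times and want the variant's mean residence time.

The mixture here is one of proteins, and both draw on the same GTP supply. Ratio-dependent lifetimes are a concern when GDPNP competes with GTP, because bound EF-G apparently changes nucleotides and stays stalled whenever it picks up analog again. These reactions contain no analog, so the standard analysis applies.

1. Group sessions with matching temperature, buffer and illumination. Different protein blends can be combined because they change how often the variant arrives, while its own kinetics determine when it leaves.

2. Count each continuous fluorescent interval as one visit, since a signal returning after a gap may be another molecule.

3. Mark visits that outlast the recording as censored, because treating them as departures shortens the estimate.

4. Fit by maximum likelihood with lifetimes shared across blends, which improves precision. Include a fast component if brief sampling visits are present, so that they do not pull down the pause lifetime.

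5. Subtract the measured bleaching rate from the slow rate, since dye loss also ends events. Report the reciprocal with its confidence interval.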